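An hour in concentrated cycloheximide, a drug used to hold ribosomes in place, can erase much of the signal showing a regulatory protein beside them. The cells probably react by halting new rounds of translation, altering the arrangement that was to be preserved.

Sealing a recording pipette onto a cultured neuron also provokes a reaction. The mechanical disturbance sends a calcium wave into some neighbouring cells, which fire more readily for several minutes. In each case, getting cells ready for observation changes what is observed.

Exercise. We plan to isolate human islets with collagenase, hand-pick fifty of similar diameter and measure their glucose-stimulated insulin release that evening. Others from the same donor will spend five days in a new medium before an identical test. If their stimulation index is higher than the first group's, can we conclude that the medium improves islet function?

Solution. Isolation is the disturbance here, like the drug or the pipette, and the evening test may capture its aftermath. Islets are transiently stressed by isolation, so the first index may be low, and ordinary recovery would be credited to the medium. The conclusion doesn't follow.

The neuron's few minutes are no guide to the wait. Human pancreatic slices are closer: cutting temporarily dulls their insulin response to glucose, probably through stress, and several hours of washout seem not to repair it. Their baseline belongs after about 24 hours of well-oxygenated culture. Try that interval for the islets, checking it against same-day samples, and include a five-day group in standard medium.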